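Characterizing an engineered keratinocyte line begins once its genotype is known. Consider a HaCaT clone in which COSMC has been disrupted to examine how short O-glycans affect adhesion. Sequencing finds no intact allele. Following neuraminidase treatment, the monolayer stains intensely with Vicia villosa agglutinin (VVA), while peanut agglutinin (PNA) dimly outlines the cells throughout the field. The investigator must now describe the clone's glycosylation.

The telling detail is that the dim outline appears throughout the field. Unedited contaminants would be scattered and bright. Widespread weak staining suggests either cross-reactivity or continued Core 1 synthesis, which is possible even after complete COSMC loss. The homolog COSMC2, once regarded as a pseudogene, seems able to chaperone the synthase C1GALT1 at low efficiency. Intense VVA staining demonstrates abundant Tn but cannot exclude some extension.

To distinguish these possibilities, prepare a C1GALT1 knockout in HaCaT. Desialylate and stain it alongside the clone and its parent, including no-lectin and sugar-competition controls. Image both knockouts at the same long exposure, since settings suited to parental cells conceal weak fluorescence. Signal above the synthase knockout probably represents Core 1.

Next, disrupt COSMC2 in the clone, choosing guides and primers that discriminate between the homologs. Disappearance of the outline implicates the second chaperone. This test matters because support for the mechanism is limited to lectin staining in a few lines. Until the controls are complete, describe Core 1 as strongly reduced.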